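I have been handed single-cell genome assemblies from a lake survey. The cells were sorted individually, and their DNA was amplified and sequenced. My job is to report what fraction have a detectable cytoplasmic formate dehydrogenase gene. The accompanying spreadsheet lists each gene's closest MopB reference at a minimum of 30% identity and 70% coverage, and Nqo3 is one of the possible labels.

These labels arise from scoring similarity along a whole protein, where one residue counts for little. Sorting cells individually does not change that, so cofactor-less Nqo3 from complex I can still be called formate dehydrogenase despite having its own label. I will align every hit, whatever its score, with both families and locate the metal ligand using a known structure. I will count a cell only if a candidate has cysteine or selenocysteine there, divide by all cells surveyed, and give a second figure that includes unresolved fragments.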